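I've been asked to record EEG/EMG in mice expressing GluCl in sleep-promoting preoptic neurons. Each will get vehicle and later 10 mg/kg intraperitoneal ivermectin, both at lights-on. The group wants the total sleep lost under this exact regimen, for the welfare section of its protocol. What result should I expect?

Time of day would be the obvious concern, but the injections are matched. What catches my eye is a drug compared only with vehicle, which lumps its intended action together with any others. At 10 mg/kg, ivermectin alone increases waking and reduces NREM and REM, imitating the silencing of sleep-promoting cells. That is why circuit studies start at 5 mg/kg, which appears to spare control sleep, while 2.5 appears too little to work.

But the error requires someone to assign the difference to the neurons, and nobody here will. An hour of lost sleep counts toward the total however it arises. I expect more waking and less sleep, by an amount I'll have to measure. I'll keep the dose, record an undisturbed baseline and four days after each injection, and report all sleep lost relative to baseline as the regimen's cost.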